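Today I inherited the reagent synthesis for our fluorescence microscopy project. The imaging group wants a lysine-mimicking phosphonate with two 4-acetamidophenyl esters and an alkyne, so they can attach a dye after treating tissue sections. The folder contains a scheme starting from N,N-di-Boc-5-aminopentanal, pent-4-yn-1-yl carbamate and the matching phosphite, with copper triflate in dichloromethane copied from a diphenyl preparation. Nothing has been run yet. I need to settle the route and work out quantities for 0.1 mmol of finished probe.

I will decide on the nitrogen mask first, because it matters most. I can see why the scheme has two Boc groups: with one, the nitrogen closes onto the aldehyde. Yet the doubly protected compound gives at most about 5% in this condensation, perhaps because the Lewis acid takes one group off. Phthalimide would only postpone my trouble, since hydrazine can cleave the aryl esters. An azide avoids both difficulties and should bring the condensation to around 60–70%.

The copied catalyst needs changing too. Copper triflate in dichloromethane suits triphenyl phosphite, whereas my phosphite calls for boron trifluoride etherate in acetonitrile.

I will start by heating 5-bromopentan-1-ol with aqueous sodium azide at 80 °C for 18 hours. After extracting into ether, I must wash away all inorganic azide before the material meets dichloromethane, acid or copper. The organic azides are potentially explosive, so I will work small, stay behind a shield and distil nothing.

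Next I will make 5-azidopentanal with Dess-Martin periodinane in dichloromethane, letting it warm from 0 °C to room temperature during a 4-hour reaction. The aldehyde, carbamate and phosphite then get 16 hours at room temperature under the boron trifluoride conditions.

To uncover the amine, I will stir the purified adduct with polymer-supported triphenylphosphine in THF at room temperature for about 72 hours, supply water to hydrolyse the iminophosphorane, and filter. I want the infrared azide band gone, with NMR and mass spectra showing the alkyne and both esters.

My yield estimate has little precedent behind it and excludes the reduction, so I will pilot both steps. The aldehyde required is then 0.1 mmol divided by (fractional condensation yield × fractional reduction yield).

Before imaging, I will ask for progress curves, jump dilution and inhibitor-pretreated controls, because labelling alone will not establish irreversible binding.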